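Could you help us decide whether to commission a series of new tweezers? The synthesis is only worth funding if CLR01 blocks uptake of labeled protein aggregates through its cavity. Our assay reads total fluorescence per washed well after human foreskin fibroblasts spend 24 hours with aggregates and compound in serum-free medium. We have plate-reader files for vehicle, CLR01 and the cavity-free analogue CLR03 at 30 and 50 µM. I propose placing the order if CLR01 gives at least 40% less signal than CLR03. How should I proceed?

Please hold the decision until you have lower-dose pairs, because these files could make you reject a good series. CLR03 can be harder on cells than CLR01. In your conditions, expect its viability curve to start falling somewhere above 16.7 µM while that of CLR01 stays flat to 50 µM.

Lost cells contribute no fluorescence. Your score is roughly 1 − r/v, where r is the fraction of vehicle signal left by CLR01 and v is the fraction of cells left by CLR03. With a hypothetical r of 0.5 and v of 0.8, a true 50% block scores under 40%, and you cancel the order.

1. Measure what each compound does to the cells at 5, 10, 15, 20, 30 and 50 µM, keeping your batches, seeding density, medium and timing. Use both MTT and a nuclear stain. The onset of CLR03 toxicity is poorly established, so your 30 µM wells may yet prove usable.
2. Assign separate maximum doses by a rule agreed beforehand, such as retaining 90% of vehicle viability.
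3. Rerun uptake with equal concentrations that both compounds pass, likely 5 and 15 µM. Base the funding decision on these pairs, and settle in advance whether 40% is a sensible bar at lower doses.
4. Verify that CLR03 matches vehicle for both nuclei and fluorescence. If they fall together, step the dose down. Fluorescence per cell will not repair the comparison, because stressed survivors may take up material differently.
5. Express CLR01 results above the control's maximum relative to vehicle, with accompanying viability data. Do not borrow a lower CLR03 dose as the denominator.

A clear advantage for CLR01 in the tolerated pairs supports the synthesis. Equal inhibition by both compounds in healthy cells argues against it. If CLR01 works only above the control's maximum, tell your funders that the cavity's role remains untested, and seek independent evidence before ordering.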